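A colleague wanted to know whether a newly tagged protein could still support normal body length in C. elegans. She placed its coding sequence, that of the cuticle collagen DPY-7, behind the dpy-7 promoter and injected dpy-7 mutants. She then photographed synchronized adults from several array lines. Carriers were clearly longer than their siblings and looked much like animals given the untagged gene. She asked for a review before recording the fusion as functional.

A hasty review would wrongly send her back to reclone with elt-3. That promoter is the better first choice for a Smad, which may give no rescue from dpy-7 or rol-6 alone yet add length alongside pharyngeal expression. Her protein is a cuticle collagen, however, and a collagen promoter suits it. She should calculate 100 × (carrier mean / sibling mean − 1) for each line as usual. Promoter performance varies between labs, so her untagged control is the right check. If the gains match, her conclusion stands.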